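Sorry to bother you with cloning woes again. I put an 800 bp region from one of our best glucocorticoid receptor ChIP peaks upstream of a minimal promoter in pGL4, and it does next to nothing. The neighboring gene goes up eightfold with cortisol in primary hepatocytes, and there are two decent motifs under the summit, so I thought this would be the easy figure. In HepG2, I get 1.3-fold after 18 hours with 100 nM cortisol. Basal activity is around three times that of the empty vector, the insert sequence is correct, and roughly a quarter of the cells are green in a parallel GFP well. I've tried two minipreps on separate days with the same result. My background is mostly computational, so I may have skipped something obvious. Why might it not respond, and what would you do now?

My best bet is that your HepG2 cells have too little glucocorticoid receptor (GR). They often respond weakly in reporter assays unless you cotransfect it. Your transfection efficiency is adequate, and I wouldn't reclone yet.

These are the causes I'd consider, in order:

- GR is limiting. Add a human GR expression plasmid, starting at 25 ng per well in a 24-well plate, with 400 ng reporter and 10 ng Renilla.
- The hormone conditions are narrowing the response. Serum steroids can raise the baseline, while binding proteins and metabolism reduce available cortisol. Switch to 5% charcoal-stripped serum a day before treatment and use 100 nM dexamethasone, which is more potent and stable.
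- The fragment needs its native context. Many GR peaks do little alone because they depend on other enhancers or on liver factors that are reduced in HepG2.

One plate should separate these. Test your construct, empty vector and a known responder such as MMTV-luciferase, each with and without added GR, keeping total DNA constant. The next day, treat triplicate wells in stripped serum with vehicle, 100 nM cortisol or dexamethasone for 18 hours.

- If added GR rescues your construct, keep it in the assay.
- If stripped serum or dexamethasone is enough, the treatment conditions were the problem.
- If the positive control fails even with GR, make fresh hormone stocks and verify the control and GR plasmids.
- If only the positive control responds, suspect the fragment or missing liver factors.

In that last case, try a 1.5 to 2 kb fragment, combine it with nearby GR peaks, or test it in primary hepatocytes. Your computational background helps here, since peaks that gain H3K27ac with hormone are better candidates than those that are simply tallest.

Once it responds, mutate the two motifs separately and together. Losing induction will make the figure much more convincing.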